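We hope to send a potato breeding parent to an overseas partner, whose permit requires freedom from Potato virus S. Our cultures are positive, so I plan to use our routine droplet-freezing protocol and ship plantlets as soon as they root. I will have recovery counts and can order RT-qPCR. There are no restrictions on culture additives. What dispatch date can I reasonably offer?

Put the shoots on 100 mg/L ribavirin for four weeks before you cut any tips. Routine freezing by itself returns potato plants that still carry virus S, so your well-rooted plantlets would not meet the permit.

After pretreatment, give the tips 60 minutes in PVS2 and freeze them. Only about a tenth to three-tenths will regrow, so cut plenty, but most of those will be clean. Keep the freezing step, because ribavirin alone cleans just a fifth to half of the plants, although many more grow.

If you cannot obtain the drug, substitute two weeks of 16-hour days at 40°C with 28°C nights. After freezing, that gives roughly 10–25% regrowth, with a fifth to two-thirds of regenerants clean.

Order RT-qPCR three months into recovery, and repeat it on the negatives after three months under glass. Pretreatment and testing together take about seven months. Offer a date no earlier than that, plus time for propagation and paperwork, and make dispatch conditional on the second negative result.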